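Delivery particles containing no tagged protein can still glow in an assay meant to detect the tag, possibly because their own proteins weakly activate the light-producing enzyme. Subtracting only a buffer blank therefore overstates their cargo.

Empty lipid-protein disks can likewise increase the number of mouse blood progenitors in culture, by an unknown route. Against buffer, any protein loaded into them looks more potent than it is. In each case, the carrier contributes to the reading.

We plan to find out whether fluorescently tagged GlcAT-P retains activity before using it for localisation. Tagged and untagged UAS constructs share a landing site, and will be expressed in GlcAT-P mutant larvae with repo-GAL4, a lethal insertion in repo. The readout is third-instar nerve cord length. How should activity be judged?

These constructs also need a carrier of sorts, and anything it does will be mistaken for their doing unless the blank includes it. Ours is the driver. One copy can add nearly half to the mutant's already excessive cord length, probably through loss of one working repo copy. Against plain mutants, a functional fusion could thus be discarded as dead.

1. Rear driver-only mutants alongside both expressing groups and wild types.
2. Give all three mutant groups one copy of the same driver chromosome.
3. Measure each construct's shortening from the driver-only mean, with a confidence interval.
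4. Compare the two shortenings. If even the untagged enzyme gives none, test the tag in another assay.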